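Can every replicate agree and still be wrong? When worms are ground without detergent, a gentle clearing spin pellets membranes with their attached proteins. If a mutant sends more of one protein into that pellet, every blot of the liquid suggests that it contains less.

Bacterial films are measured by staining them and extracting the dye with ethanol. Treated films can retain more dye than controls, so precise readings hide a real increase. Both methods leave target behind in the same way each time.

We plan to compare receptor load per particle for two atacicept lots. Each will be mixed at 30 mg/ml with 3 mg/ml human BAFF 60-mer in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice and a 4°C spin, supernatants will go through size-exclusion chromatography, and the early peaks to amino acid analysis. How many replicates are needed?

Only one side of a separation gets measured. Whatever preferentially enters the other side is undercounted, however often we repeat.

| Case | Measured | Left behind |
|---|---|---|
| Worms | Cleared liquid | Membrane-bound protein |
| Films | Ethanol extract | Retained dye |
| BAFF | Supernatant | Coated particles |

Here, replication would multiply nearly empty fractions, and both lots might be judged defective. Unlike the dye, the missing material must be recovered intact, so harsh extraction is unsuitable.

This complex precipitates almost completely on ice but redissolves at room temperature, for unknown reasons. Confirm that by chilling and warming an aliquot of each mixture. Keep the cold pellets, check the supernatants for BAFF, and redissolve the pellets in the same buffer at room temperature. Keep the column, buffer and collector at that temperature too. Then choose the replicate number from the scatter among independent pilot preparations made this way.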